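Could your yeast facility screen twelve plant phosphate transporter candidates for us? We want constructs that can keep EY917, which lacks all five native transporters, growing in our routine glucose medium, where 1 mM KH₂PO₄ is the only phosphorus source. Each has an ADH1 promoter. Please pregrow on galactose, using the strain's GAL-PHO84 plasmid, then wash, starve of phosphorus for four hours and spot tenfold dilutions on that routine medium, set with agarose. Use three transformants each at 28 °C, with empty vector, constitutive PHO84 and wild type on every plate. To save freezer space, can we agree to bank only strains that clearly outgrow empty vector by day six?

If a candidate outgrows empty vector on day six, what besides the construct could be responsible? Stored polyphosphate and leftover Pho84 from the galactose culture can support some divisions, and four hours of starvation may not exhaust them. The empty-vector cells carry the same reserves, however, and limited carryover should not produce sustained growth down a dilution series. Leaky GAL-PHO84 expression on glucose would likewise appear in that control.

Could a suppressor mutation imitate success? It would usually give scattered colonies or one exceptional transformant, which is easy to distinguish from even growth across three. Phosphorus contamination from the gelling agent is kept low by using agarose, and would be shared by every strain on the plate.

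Now suppose a candidate looks no better than empty vector. A bad plate or generally unsuitable conditions would be revealed by constitutive PHO84 and wild type. Excessive background would also be visible, as strong growth of the empty vector itself. Six days at 28 °C gives even fairly slow complementation time to appear.

A real plant transporter could still fail. It might have too low an affinity for 1 mM phosphate, prefer a different pH, express poorly from ADH1 or never reach the yeast plasma membrane. Would discarding it be a mistake? It would be if the aim were to identify every protein capable of transporting phosphate. But you want constructs that sustain this strain in your routine glucose medium, and that is the medium being tested. A construct that works only with more phosphate or at another pH does not meet that need, so extra concentrations or uptake assays would not change what you keep.

The negatives will therefore mean only that those constructs do not support useful growth under these conditions. Little is lost by leaving them out of the freezer, since the strains can be remade from the plasmids if your aims change.

Yes, we can run the screen as described and bank only the strains that clearly outgrow empty vector by day six.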